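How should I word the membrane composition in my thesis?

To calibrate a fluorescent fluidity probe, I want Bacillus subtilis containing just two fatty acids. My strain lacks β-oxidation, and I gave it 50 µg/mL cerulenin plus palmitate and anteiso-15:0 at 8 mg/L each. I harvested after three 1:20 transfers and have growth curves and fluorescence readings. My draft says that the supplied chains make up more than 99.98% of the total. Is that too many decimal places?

Drop the percentage, because it assumes that synthesis stopped instantly and entirely. Report three transfers and say that native fatty acids may remain in unknown amounts. Adaptation and clearance can take five to eight transfers, though evidence is sparse and your conditions may differ. To establish composition, repeat the series with GC/MS at each transfer and at harvest, stopping when unsupplied chains, such as the iso-branched ones, are acceptably low. Include a flask with cerulenin but no fatty acids each time. It must not grow, but only GC/MS demonstrates replacement.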